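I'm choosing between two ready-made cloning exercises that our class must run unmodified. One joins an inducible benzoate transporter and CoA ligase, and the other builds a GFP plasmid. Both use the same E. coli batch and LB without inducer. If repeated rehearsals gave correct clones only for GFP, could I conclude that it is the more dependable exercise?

Most people would suspect the competent cells, but success with GFP from the same batch would clear them.

The benzoate exercise does assume that uninduced means inactive, and leftover expression can be harmful. A potent enzyme can stunt yeast even with its gene repressed, probably through leakage. Your pair may likewise convert traces in LB into a dead-end thioester, draining CoA, and adding a consuming enzyme can rescue such cloning.

That would matter if you were inferring that the DNA had failed to join. You are asking only which fixed protocol delivers clones, and a clone lost to toxicity is just as unavailable to your students. Rehearse both as written, count correct clones, and on that result choose GFP.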